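Roche cOmplete EDTA-free protease inhibitor cocktail can remove over 90% of a yeast catechol 1,2-dioxygenase's activity. Freezing in liquid nitrogen destroys the activity of both lysate and purified enzyme, and lysate loses about half in a day at 4°C. Routine handling can therefore make a working gene look misannotated or its protein short of iron. Leave out the cocktail and assay fresh, unfrozen lysate.

The cocktail itself suppresses activity, including when it is added to the lysis buffer, although the responsible ingredient is unknown. Why freezing and storage cause losses is also unknown.

This holds for His-tagged Acdo1p made in its native yeast, Blastobotrys raffinosifermentans. Take the same precautions with related enzymes, and check before relying on the cocktail or freezing, even with a cryoprotectant.

Lyse fresh cells cold, near pH 7.5, without cocktail or EDTA. Keep EDTA, nickel, zinc and polyethylene glycols out of the assay, since each removes about three quarters or more of the activity at 1 mM.

Follow absorbance at 260 nm with 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Include empty-vector and known-active controls, and subtract the empty-vector rate. Activity in U/mL equals (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume). An active control from another species does not show that your buffer is safe, because its sensitivity may differ.

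To store the enzyme, purify it promptly by metal affinity, desalt into PBS at pH 7.4 and keep it at 4°C. Expect it to retain nearly all its activity for about eight weeks. This is not a like-for-like comparison with lysate, so the stability could come from the new buffer as well as from removing other cell contents.

If proteolysis forces you to use an inhibitor, split fresh, inhibitor-free lysate and compare added water with added inhibitor at your usual dose and exposure time. Use that inhibitor only if activity holds.

Iron loading, tag placement and other substrates are worth investigating when a soluble candidate stays inactive in fresh, inhibitor-free lysate. Adding 1 mM ferric chloride to the assay does not boost already active enzyme, and 1 mM ferrous sulfate roughly halves its activity.

Treat negatives from cocktail-treated, frozen or stored lysate as inconclusive, and do not count on desalting to rescue those samples. By default, start again from fresh cells, lyse without the cocktail and assay straight away.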